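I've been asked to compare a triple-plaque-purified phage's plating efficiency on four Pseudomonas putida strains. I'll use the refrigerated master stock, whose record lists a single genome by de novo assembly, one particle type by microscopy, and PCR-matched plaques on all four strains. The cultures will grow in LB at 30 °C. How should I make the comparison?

I'll be attaching counts from a tube to one named agent. That goes wrong when an unnoticed second occupant contributes, and three plaque purifications can leave one behind, lending the first phage hosts it cannot infect.

But I'm relying on more than picking. The genome, particles and plaques of this same stock all agree, on the very strains I need. That supports a single phage, and a verified stock needs no further workup.

I'll plate tenfold dilutions in soft agar on three independent cultures per strain, count plates with 30 to 300 plaques, and divide each titre by the titre on the propagation host. Those ratios go under the phage's name.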